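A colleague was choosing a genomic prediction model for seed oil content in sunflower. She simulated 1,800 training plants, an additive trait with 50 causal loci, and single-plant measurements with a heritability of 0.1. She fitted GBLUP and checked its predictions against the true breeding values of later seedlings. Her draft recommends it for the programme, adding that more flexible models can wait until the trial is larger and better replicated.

Waiting could miss the conditions that suit a random forest best. When only about 50 loci act, trees can single out the large ones, which GBLUP's equal marker variances cannot do. Having only 1,000–2,000 noisy records favours this edge, even under pure additivity. She should tune a forest on separate data and compare accuracies, paired within about 20 replicates, at 50, 100 and 5,000 loci. Locus number should largely settle the ranking, since only the forest deteriorates much as loci multiply. The evidence comes from livestock simulation, so her runs must establish whether it transfers to sunflower.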